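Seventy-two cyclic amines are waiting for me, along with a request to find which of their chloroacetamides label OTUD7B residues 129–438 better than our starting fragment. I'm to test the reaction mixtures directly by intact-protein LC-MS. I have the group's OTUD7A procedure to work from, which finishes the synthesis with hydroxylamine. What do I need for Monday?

Most people would copy the relative's procedure. But this OTUD7B construct loses its MS signal with hydroxylamine-quenched libraries, even though OTUD7A tolerates them. That is screening experience, not a controlled test, and I'm acting on it.

Skipping the quench works. It leaves ester that can acylate protein amines and may exaggerate labelling, so I need DMSO-only and reagent-only wells and must discard anything that labels repeatedly. On Monday I'll set up all 72 unquenched, then confirm the single labellers that beat our starting fragment using purified material.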